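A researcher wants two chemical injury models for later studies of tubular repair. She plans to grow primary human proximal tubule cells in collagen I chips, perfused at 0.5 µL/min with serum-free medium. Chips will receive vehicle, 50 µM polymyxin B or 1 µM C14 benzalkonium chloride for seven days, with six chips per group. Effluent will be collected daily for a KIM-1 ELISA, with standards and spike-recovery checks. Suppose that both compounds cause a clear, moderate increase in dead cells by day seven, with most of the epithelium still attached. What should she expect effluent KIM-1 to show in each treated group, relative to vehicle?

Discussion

Start with what produces the signal. Effluent KIM-1 is mainly an ectodomain made and shed by living proximal tubule cells, so it depends on their number, expression and shedding activity. Cultured primary cells often release it already, and more death need not mean more KIM-1.

Next, consider delivery and detection. Benzalkonium can adsorb to tubing and chip surfaces, but the excess death shows that an effective dose arrives. Either cationic compound might disturb the ELISA, which the spike recoveries should reveal. Cell loss will trim output, although with most of the epithelium attached it should not cancel a severalfold induction. The deciding issue is the condition of the survivors as the week proceeds.

Polymyxin B enters proximal tubule cells through endocytosis and causes sustained stress of the kind that induces KIM-1 and promotes its shedding. With moderate killing, plenty of responsive cells should remain. A rise is therefore likely, though it may peak before day seven as the most heavily loaded cells die.

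For benzalkonium, 1 µM sounds mild, but perfusion supplies 720 µL daily, or about 5 nmol over the week, to a very small cell mass. A lipophilic permanent cation can keep accumulating in membranes and mitochondria, so the cellular burden may climb far above the inlet concentration. Progressive respiratory inhibition could then curtail the synthesis and trafficking of KIM-1 even in attached cells. Membrane damage might release some existing protein, but that would be a limited pulse diluted into a day's collection.

She should expect KIM-1 above vehicle with polymyxin B, and little sustained increase with benzalkonium, possibly falling below vehicle late in the week. The first forecast is reasonably firm, while the second is only somewhat more likely than not, since stressed survivors could still mount a response. Her one precaution should be to interpret the daily curves alongside final viable cell counts, so that a flat benzalkonium result is not mistaken for an absence of injury.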